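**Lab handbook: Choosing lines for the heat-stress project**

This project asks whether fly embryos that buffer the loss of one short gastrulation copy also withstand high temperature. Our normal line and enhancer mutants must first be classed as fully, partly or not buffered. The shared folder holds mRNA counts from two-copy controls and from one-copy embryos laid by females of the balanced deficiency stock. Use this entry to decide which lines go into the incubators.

1. **Treat the existing counts as provisional.** The groups differ in their mothers as well as their copy number. A multigene deficiency can change the egg and lift even zygotic expression, making partial buffering look full or absent buffering look partial. Extra embryos will not correct this.

2. **List the other deleted genes.** Those involved in oogenesis or other maternal functions are particular grounds for concern.

3. **Supply the deficiency through fathers, using mothers of the control mothers' genotype.** This step matters most because it makes the eggs comparable. Our gene is X-linked, so deficiency males need a covering duplication. Use one on the Y, which daughters will not inherit, and score only female embryos in every group.

4. **Collect from deficiency mothers in parallel.** This measures the parental effect. Run both directions for each key mutant, because using one direction throughout can still bias the absolute ratios on which our classes depend.

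5. **Calculate each direction separately.** R is mean one-copy signal divided by mean two-copy signal, and buffering is 2R − 1. Bootstrap embryos to get intervals for both ratios and their difference.

6. **Check the assay with an allele that makes mRNA but no working protein.** Expect R near 0.5 if buffering requires feedback. Passing does not exclude a maternal effect. Two-copy siblings are also an incomplete safeguard, since they cancel the effect only if it scales both classes equally.

7. **Assign the classes.** If the directions agree closely enough to give the same class, direction matters little. Otherwise, record both and select lines using the paternal cross, whose mothers match the controls.

8. **Repeat this for any new deficiency.** The evidence rests on one gene and one deficiency, the maternal factor is unknown, and the balancer may contribute. Another stock could shift expression either way or not at all, so never borrow a correction factor.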